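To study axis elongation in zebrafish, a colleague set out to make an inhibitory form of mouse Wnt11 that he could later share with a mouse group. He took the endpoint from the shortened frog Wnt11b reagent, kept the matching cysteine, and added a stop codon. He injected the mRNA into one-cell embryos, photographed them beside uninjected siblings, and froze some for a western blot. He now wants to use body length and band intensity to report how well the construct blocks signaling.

Data like these arise from two things: how much protein accumulates and what that protein does. A nearly normal embryo may simply contain little of it. A short embryo may have too little Wnt11 signaling or too much, since both disturb convergent extension. One construct scored by length cannot resolve this.

The main weakness is the single borrowed endpoint. Cutting 12 residues earlier makes human WNT11 a better inhibitor and frog Wnt11b a worse one, so neither alignment nor the cysteine guarantees potency. That evidence covers one pair in frog embryos, and mouse Wnt11 in fish needs its own comparison.

1. He should build a series containing his current construct, one about 12 residues shorter, and other neighbors if affordable. Each should end without extra residues, because a foreign tail can largely abolish activity.

2. He should inject equal mRNA doses into siblings, including full-length mouse Wnt11 and an inhibitor established in zebrafish.

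3. He should blot the mouse proteins using an epitope they all retain. Relative abundance is each band divided by its loading control, then divided by the same ratio for full length. This is semi-quantitative and measures neither secretion nor degradation.

4. He needs a readout that separates inhibition from excess activity. In dorsally injected frogs, absent pitx2c points to inhibition and bilateral pitx2c to excess. He could rank the series there, or first confirm that a fish readout distinguishes his two references. Gastrulation defects and reduced β-catenin reporter activity will not do.

5. He should select a construct that accumulates well and behaves like the inhibitor, then attempt rescue in fish with titrated wild-type ligand. In frogs, reduced nodal1 in the left-right organizer after plasmid injection would add support.

6. He should set final embryo numbers from each construct's pilot rates, without assuming the frog reagent's potency.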